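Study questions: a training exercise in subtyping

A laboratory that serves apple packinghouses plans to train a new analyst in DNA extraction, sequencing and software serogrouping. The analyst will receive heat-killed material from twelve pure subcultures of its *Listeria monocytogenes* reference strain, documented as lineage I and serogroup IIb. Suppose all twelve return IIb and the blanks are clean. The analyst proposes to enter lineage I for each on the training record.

Enter lineage I for all twelve, and complete the record in the normal way.

Question 1. When is it unsafe to go from a IIb result to lineage I?

Answer. It is unsafe when the serogroup is the only evidence of ancestry, as with an unidentified isolate from a packinghouse drain. The IIb call relies on ORF2819, which some lineage III strains, including ST1512, also possess. Reading their serogroup as a lineage makes lineage I look more common and lineage III less common than they are. Such unknowns are placed on a core-genome tree alongside references from the four lineages, and their position takes precedence over the serogroup.

Question 2. Which detail makes that work unnecessary in this exercise?

Answer. The samples are pure subcultures of a strain already known to be lineage I. Subculturing does not move a strain into another lineage, so there is no lineage III organism in the set to be miscalled. The laboratory's work for apple packinghouses has no bearing on the identity of these samples. Their lineage comes from the reference documentation, while the IIb results show that the analyst obtained the expected serogroup.

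Question 3. What should the analyst do to finish?

Answer. First, match the twelve sample identifiers to the reference stock record, so that each result is traceable. Second, confirm that the sequence data meet the laboratory's routine quality limits, and note the clean blanks. Third, write down the marker pattern and the software version, and record that IIb agrees with the expected result. Finally, fill in the lineage and cite the strain's documentation as its source. Building a phylogeny would add effort without changing any entry, so the record should be submitted with all twelve listed as serogroup IIb, lineage I.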